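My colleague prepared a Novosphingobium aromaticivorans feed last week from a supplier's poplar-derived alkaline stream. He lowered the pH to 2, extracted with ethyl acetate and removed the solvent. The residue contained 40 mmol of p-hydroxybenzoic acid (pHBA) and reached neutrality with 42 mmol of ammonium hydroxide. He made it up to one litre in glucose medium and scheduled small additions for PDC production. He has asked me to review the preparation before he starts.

A hasty verdict would reject this feed for having been extracted at pH 2, and would waste time and material on repurification. That workup causes trouble when a liquor supplies other acids that follow pHBA into the solvent. Neutralizing them can raise ammonium to around four per pHBA, enough to inhibit conversion at ordinary feed strengths. Extraction near pH 5.5 followed by back-extraction into water is then worthwhile.

Here, however, 42 mmol of base neutralized 40 mmol of pHBA. The ratio is 1.05, almost what the pure acid requires, so there is no meaningful burden of extra acid to remove. The feed contributes 42 mM ammonium. A provisional allowance of 0.6 per pHBA for pH control brings that to 66 mM, comfortably short of the roughly 100 mM at which conversion begins to decline.

I recommend using the preparation as it stands. He should follow his schedule, keep pHBA in the vessel below 20 mM and take his normal substrate and product samples.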